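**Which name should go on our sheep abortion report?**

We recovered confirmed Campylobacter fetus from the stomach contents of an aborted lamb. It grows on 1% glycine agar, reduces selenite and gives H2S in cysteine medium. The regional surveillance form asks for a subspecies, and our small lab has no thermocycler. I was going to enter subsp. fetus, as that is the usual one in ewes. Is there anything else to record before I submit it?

**Best answer**

You still need to find out whether it grows above 1.1% glycine. The host makes *fetus* likely, but your tests don't demonstrate it. Subsp. *venerealis* biovar intermedius can cope with as much as 1.1% and shares both your positive reactions.

Try paired plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% w/v, calculated after allowing for the blood. Use a McFarland 1 inoculum and give them roughly three days at 36–37°C in a microaerobic atmosphere. This range is a sensible guess and the cutoff has not been widely verified, so add genotyped strains of *fetus*, intermedius and classical *venerealis*. You should see all of them on the glycine-free agar and only *fetus* past 1.1%.

With your biochemistry, convincing growth at 1.2% or higher supports presumptive *fetus*. If growth ends at 1.0 or 1.1%, you have presumptive intermedius, which a reference laboratory should confirm genetically. Repeat the test if you see only a haze.

If the form is due now, give the species, mark the subspecies undetermined with *venerealis* not excluded, and list the concentration tested.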